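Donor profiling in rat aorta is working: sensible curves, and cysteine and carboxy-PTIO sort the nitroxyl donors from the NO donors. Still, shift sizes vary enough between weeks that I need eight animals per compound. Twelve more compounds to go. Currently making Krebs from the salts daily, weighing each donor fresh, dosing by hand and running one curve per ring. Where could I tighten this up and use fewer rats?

I'd start with the solutions, because weekly variation in shifts usually reflects donor or scavenger chemistry, then get more comparisons from each rat.

1. Add a chelator to the Krebs, such as 25 µM EDTA. Trace copper can oxidise nitroxyl to NO and consume cysteine, which may shrink your shifts in some weeks. Check whether EDTA steadies cysteine's effect on Angeli's salt. Weekly 10x stocks also save weighing, with calcium, bicarbonate and glucose added daily.
2. Standardise donor stocks. Weigh at least 5 mg and freeze single-use aliquots where stability allows. Keep Angeli's salt and NONOates in ice-cold 10 mM NaOH and check their UV absorbance daily.
3. Fix the timing. Dissolve and neutralise cysteine just before use, add it three minutes before the curve, and dose by timer at matched precontraction.
4. Share tissue between compounds. Eight rings cover two compounds under three conditions, plus Angeli's salt with and without cysteine as a reference.
5. Try two curves per ring, control then scavenger, with 45 minutes of washing. Validate against time controls, and keep single curves for donors that linger or cause tolerance.

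Before changing anything, plot your existing control pEC50s and within-rat shifts by date. Wandering controls suggest donor stocks or tone, whereas steady controls with wandering shifts suggest scavengers or buffer.

Then recalculate sample size from the paired shifts. If five rats suffice and each serves two compounds, you would need 30 instead of 96.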